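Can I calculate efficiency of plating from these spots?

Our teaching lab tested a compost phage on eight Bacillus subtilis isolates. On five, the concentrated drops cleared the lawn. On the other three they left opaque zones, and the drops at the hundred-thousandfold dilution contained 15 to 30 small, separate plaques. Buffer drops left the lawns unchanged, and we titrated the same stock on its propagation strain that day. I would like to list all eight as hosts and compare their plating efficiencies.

Yes, list all eight and do the ordinary calculation. An opaque zone leaves host status open when it fades on dilution without ever giving individual plaques. In that case it could reflect either non-productive damage or replication that fails to spread through agar, and you would measure titre change in broth to find out. Your three isolates gave separate plaques far down the series. Those plaques arose through repeated rounds of infection, so replication is already demonstrated and a broth test is unnecessary.

For each lawn, divide the plaque count by the product of the drop volume in millilitres and the dilution, written as a fraction such as 0.00001. That gives plaque-forming units per millilitre. Divide this by the titre on the propagation strain to obtain efficiency of plating.

Counts of 15 to 30 carry noticeable sampling error, so average replicate drops and avoid making much of small differences. You can describe the opacity and plaque size in a separate column of your table.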